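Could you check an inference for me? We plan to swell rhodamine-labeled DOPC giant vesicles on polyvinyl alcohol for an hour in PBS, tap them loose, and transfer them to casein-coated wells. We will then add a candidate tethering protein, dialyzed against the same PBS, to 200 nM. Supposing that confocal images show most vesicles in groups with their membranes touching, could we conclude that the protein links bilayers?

The usual objection would be an osmotic mismatch that deflates the vesicles and helps them stick, but your dialysis takes care of that. My concern is that you are scoring contact between objects that you assume start out apart. Shaking things off a surface gives individuals if they grew as individuals. If they grew pressed together, they can leave together.

Here the swelling buffer decides which you get. In low salt, DOPC forms separate spheres that a tap frees singly. At the salt level of PBS it forms crowded hemispheres attached to the film, possibly because salt alters membrane stiffness and bilayer spacing. Tapping releases these as dense clusters, so even an inert protein would look like a tether.

To make the images interpretable, grow fewer vesicles and lift them off with gentle flow. Start with 5 µl of 1 mg/ml lipid spread over a 22 mm circle, dry it under vacuum for at least two hours, and swell in 1 ml of PBS. Slowly pipette 200 µl up and down just above the film, without tapping or sonicating, and transfer with a cut tip. Add protein only once you have seen that the vesicles are single, and keep a buffer-only well for comparison.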